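Mass spectrometry imaging is meant to show where a substance, such as ferulate in wheat cell walls, lies in a tissue. In young grain, however, heavy isotope forms of plentiful acetylated fragments weigh almost the same as the scarce ferulate-bearing ones. The resulting "ferulate map" can mostly depict acetylation.

X-ray absorption is used to tell a metal's oxidation state. Certain divalent lanthanide complexes peak at nearly the same energy as their trivalent precursors, because the added electron barely disturbs the atom's core. Intact samples thus look oxidised, although a faint shoulder distinguishes the trivalent form.

In both cases, two species give practically one reading, and one is taken for the other.

**Exercise**

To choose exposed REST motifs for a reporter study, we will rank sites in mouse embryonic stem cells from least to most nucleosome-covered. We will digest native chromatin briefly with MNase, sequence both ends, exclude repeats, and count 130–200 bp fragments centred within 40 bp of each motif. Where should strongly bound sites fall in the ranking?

**Solution**

The score relies on length as those methods rely on mass or energy, so it credits nucleosomes with any similarly sized protection. Bound REST sites can yield central fragments of about 122–137 bp, possibly from the REST complex. Strongly bound sites may therefore rank as more covered than they are, and good candidates be discarded. The size of this error is unknown, and laboratories report differing results.

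Check for a motif-centred cluster on a plot of length against midpoint position. To keep bound factor out of the nucleosome profile, start with 162–188 bp, which works because light digestion leaves linker DNA attached. Omit 138–161 bp, despite its containing 147 bp, and score 122–137 bp separately. A gap among long fragments could still conceal fragile nucleosomes, so confirm shortlisted sites by REST ChIP and by H3 ChIP after light and heavier digestion.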